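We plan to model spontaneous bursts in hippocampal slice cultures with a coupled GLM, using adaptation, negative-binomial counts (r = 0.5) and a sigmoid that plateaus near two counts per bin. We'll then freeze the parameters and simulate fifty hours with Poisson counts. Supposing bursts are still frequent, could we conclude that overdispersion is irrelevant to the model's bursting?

Too short a simulation would be the common objection, but fifty hours is ample for counting frequent events.

My concern is that you'd judge noise solely by entries into a self-maintaining state. Noise can also control exits: on a plateau, surges are wasted, while brief silences can let the feedback die.

At your plateau, about 45% of negative-binomial bins are empty, compared with 14% under Poisson. You could dismiss overdispersion while it was setting burst length.

In models of dissociated cortical cultures, it appears mainly to finish bursts. Freezing the parameters and switching to Poisson leaves them frequent and lengthens them, while a Poisson refit makes them sparse. For slices this is only a suspicion, since adaptation alone might end yours.

Run both samplers with identical parameters and burst detection, and compare durations and sizes as well as intervals. Longer Poisson bursts would show that the count distribution matters, in which case keep negative-binomial sampling at r = 0.5 as part of the model.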